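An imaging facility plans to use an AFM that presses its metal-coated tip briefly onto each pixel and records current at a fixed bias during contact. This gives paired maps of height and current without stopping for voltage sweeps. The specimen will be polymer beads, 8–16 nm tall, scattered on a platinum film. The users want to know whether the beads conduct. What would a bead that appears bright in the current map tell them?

Start from what a pixel contains. It holds the total current between tip and platinum, with no record of the route taken. Brightness identifies a conducting bead only if an insulating bead in the same position would be dark.

It is tempting to assume that darkness, since 8 nm is far too wide for tunnelling. Yet in conductive AFM some setups fail to distinguish insulating from conducting particles until the tip is about 20 nm above the substrate. Others block current at a few nanometres. With such variation between labs, and a brief-contact mode that need not share either limit, the facility must measure what an insulator does on this instrument.

That requirement sets the steps. Map a known insulator of the beads' height on the same platinum, with the same tip, force, bias and contact time. Darkness means nothing if the tip has failed, so confirm current on bare platinum before and after. If the insulator stays at the noise, false brightness is unlikely at that height.

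If it lights up, map insulating and conducting particles that cover 8–16 nm and extend well above it. Pair each current with the tip's height above the platinum during contact, since a pressed bead can stand lower than its diameter. Plot current against height for both references and the beads, using bare platinum to mark the largest measurable signal. Where stationary sweeps are available, plot their slopes near zero bias in the same way.

Now locate the height above which the insulator is consistently dark and the conductor consistently bright. Above it, brightness gives a qualitative answer. Below it, either kind of bead could produce the same pixel.

The facility should therefore call bright beads conducting only within the range where its references separate. If no bead reaches that range, it should tell the users that the maps establish neither conduction nor insulation.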